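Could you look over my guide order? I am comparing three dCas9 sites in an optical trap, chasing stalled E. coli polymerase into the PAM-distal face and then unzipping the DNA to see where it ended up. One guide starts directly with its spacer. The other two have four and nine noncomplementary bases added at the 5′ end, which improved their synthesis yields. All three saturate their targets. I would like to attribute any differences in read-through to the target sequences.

The usual approach treats added bases as harmless once binding is saturated, but occupancy says little about resistance to eviction. An unpaired 5′ tail raises PAM-distal read-through, probably by helping the RNA–DNA hybrid start to separate. Your two padded guides could therefore make good sites look poor. Order all three without extensions and compare those. Identical padding is no guarantee, because the effects of tail length and structure are unknown. The evidence is limited, so test one padded guide beside its plain version. If you later want stronger blocking, use an extension that pairs with the displaced DNA strand.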